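When assigning Western blot bands for a multipass membrane protein, remember that sample preparation can produce a convincing false glycoform. Tagged human HGSNAT overexpressed in HeLa cells is predicted at about 70 kDa, yet its glycosylated monomer runs at 62 kDa. Direct extraction in 2% SDS, followed by heating at 65°C in reducing sample buffer, gives mainly a discrete band about 25% above that monomer. The pair can pass for glycosylated and unglycosylated forms, but the lower band already carries glycans.

The upper band is probably an aggregate, as it also accumulates in purified protein held at 37°C without added lipid. The monomer probably runs fast because its hydrophobic helices bind SDS atypically.

Cold dodecyl maltoside (DDM) extraction with unheated denaturation yields more monomer. It also differs in membrane isolation, incubation times and a clearing spin, so copy the whole procedure before varying its parts.

1. Freeze-thaw cells six times in phosphate-buffered saline with 1% protease inhibitor cocktail. Pellet the membranes at 100,000 g for 30 minutes at 4°C.
2. Homogenize in Tris-buffered saline with 1% DDM and inhibitors, and rotate overnight at 4°C. Spin again and keep both fractions.
3. Denature overnight at room temperature in reducing sample buffer containing 2% SDS.
4. Blot equal cell equivalents of the DDM supernatant and the same cells extracted directly in 2% SDS, then heated at 65°C in reducing sample buffer. Include the unheated DDM pellet to check whether DDM simply leaves the upper species behind.

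Suspect aggregation when an upper band gains at the expense of lower bands in the harsh preparation. Gentle handling does not guarantee its absence, since the band can also appear after unheated purification.

Don't assume that the 25% offset carries over to other multipass proteins. Endogenous HGSNAT monomer from fibroblasts also runs at 62 kDa after DDM extraction, but check first how it responds to harsh preparation.

The usual reading still holds for a soluble HGSNAT fragment without transmembrane helices, whose band above prediction is a real glycoform. An upper band that is unchanged across preparations may also be real and merits a glycosidase test beside an identically incubated no-enzyme control. Look for both bands to converge, since a glycosylated aggregate could also shift. If you only need to show expression, any specific band absent from the negative control will do.

When band identity matters, compare the two preparations before naming any band from its predicted mass.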